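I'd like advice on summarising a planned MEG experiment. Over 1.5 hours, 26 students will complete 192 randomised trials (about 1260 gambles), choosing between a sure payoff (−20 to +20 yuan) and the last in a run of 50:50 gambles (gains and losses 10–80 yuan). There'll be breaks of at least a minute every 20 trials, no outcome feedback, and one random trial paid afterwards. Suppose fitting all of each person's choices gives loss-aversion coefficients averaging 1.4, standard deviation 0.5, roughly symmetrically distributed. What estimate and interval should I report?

The independent units here are the 26 students, each contributing one coefficient from up to 192 choices. The roughly 1260 gambles viewed do not enlarge that sample. With an approximately symmetric distribution, the arithmetic mean and a t interval are suitable.

One concern is drift over 90 minutes. To move the mean by 0.2, loss aversion would have to shift by roughly 0.4 for half the session, in a consistent direction across students. Regular breaks make that unlikely, while withholding feedback and paying one trial afterwards remove running wins and losses as a cause. Randomisation also keeps fatigue from tracking particular amounts. Another concern is imprecision in individual fits, but that noise is already included in the observed standard deviation and needs no separate allowance.

The standard error is 0.5/√26, or 0.098, and multiplying by 2.06 for 25 degrees of freedom gives a margin of 0.20. The report should give a mean loss-aversion coefficient of 1.4, with a 95% confidence interval of 1.2 to 1.6 (SD 0.5, n = 26). The interval excludes the loss-neutral value of 1, indicating moderate average loss aversion in this task.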